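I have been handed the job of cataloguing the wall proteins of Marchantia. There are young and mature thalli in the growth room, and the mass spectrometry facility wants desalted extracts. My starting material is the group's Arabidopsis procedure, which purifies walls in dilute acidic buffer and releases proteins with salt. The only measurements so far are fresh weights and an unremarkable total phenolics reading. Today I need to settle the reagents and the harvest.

The decision that matters most is what goes into the blender with the tissue. Mature Marchantia can turn almost black in acidic buffer, and oxidized phenolics can bind the proteins I want to identify. My phenolics reading offers no comfort, because plants that extract cleanly have similar totals. Wall-retained phenolics and abundant oxidizing enzymes are the likelier culprits.

I cannot rely on DTT alone, probably because hardly any is in its reactive thiolate form at pH 4.6. Nor can I remove the color later by gel filtration. I need TCEP, a phosphine reductant that works in acid, present before the first cell breaks.

1. I will make 5 mM sodium acetate with 0.4 M sucrose and 1% polyvinylpolypyrrolidone (PVPP).
2. At the last moment, I will add 10 mM TCEP, 20 mM DTT and protease inhibitors, then restore pH 4.6, which TCEP hydrochloride pulls down.
3. I will blend washed thallus tips in plenty of buffer for 30 seconds at 4°C and spin at 30,000 g for 15 minutes.
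4. I will repeat that in acetate with 0.6 M and then 1 M sucrose.
5. I will rinse the walls thoroughly with acetate on 25 µm mesh, grind them in liquid nitrogen and freeze-dry them.
6. I will extract twice with 0.2 M calcium chloride and twice with 2 M lithium chloride, both in acetate, then pool and desalt.

Older thalli yield much less protein, so I will budget 35–40 g per mature preparation and about 4 g per young one, piloting the oldest first. I am looking for light brown extracts and sharp, repeatable SDS-PAGE bands. Roughly 30–45% of identifications should be predicted wall proteins, and covalently bound ones will be missed.

The case for TCEP rests on improved color and workable proteomics, with no optimized dose or measured yield benefit. My own pilot will therefore set the final harvest.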